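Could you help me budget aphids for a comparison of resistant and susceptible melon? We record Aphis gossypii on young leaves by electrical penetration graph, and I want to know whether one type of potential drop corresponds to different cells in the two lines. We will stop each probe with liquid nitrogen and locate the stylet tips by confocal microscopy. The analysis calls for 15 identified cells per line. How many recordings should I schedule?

The usual move is to pour nitrogen onto the aphid, but that tends to knock it off and extract the stylets your comparison depends on. Have it feed hanging beneath the leaf, and pour on the upper face during the potential drop, so that the blade shields it.

Even then, expect stylets to stay in only one third to one half of attempts. Schedule at least 30 to 45 freezes at the target waveform per line, plus extras for dissection losses and unidentifiable cells. Adjust those numbers after a pilot on both lines.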